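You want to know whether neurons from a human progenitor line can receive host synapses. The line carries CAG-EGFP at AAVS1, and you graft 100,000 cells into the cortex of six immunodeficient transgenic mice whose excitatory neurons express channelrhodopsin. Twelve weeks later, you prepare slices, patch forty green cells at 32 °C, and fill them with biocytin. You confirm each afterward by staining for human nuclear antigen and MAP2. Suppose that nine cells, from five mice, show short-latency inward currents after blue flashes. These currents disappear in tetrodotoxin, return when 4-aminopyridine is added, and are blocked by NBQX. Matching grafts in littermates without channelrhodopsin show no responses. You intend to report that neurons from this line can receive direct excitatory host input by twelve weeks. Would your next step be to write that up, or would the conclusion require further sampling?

A claim that these neurons can receive host input needs only a few secure examples, so what matters is whether something else could have produced all nine. Could I have been recording from host cells? Green fluorescence alone would leave room for that, and a host neuron expressing channelrhodopsin would certainly answer a flash. But each filled cell stained for human nuclear antigen and MAP2, which ties the recording to a human neuron. Fusion with a host cell might confuse the markers, but it is far too rare to be a plausible account of nine cells in forty.

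Even if a grafted cell had somehow acquired the opsin, its photocurrent would persist in tetrodotoxin and NBQX, whereas these currents disappear in each. Heating or an electrical artefact of the flash would also have appeared in the littermates without channelrhodopsin, and those grafts were silent.

The word "direct" asks more of the evidence. Grafted neurons can connect extensively with one another, so host axons might excite one human cell that then excites the cell I patched. Short latency would not settle that. However, such a relay needs action potentials, and tetrodotoxin removes them. Adding 4-aminopyridine restores release from terminals that light can depolarize, and only the host carries the opsin gene. The returning current therefore points to host terminals contacting the recorded cell, while its block by NBQX identifies the transmission as glutamatergic.

Is nine enough? The cells come from five of six mice, so one unusual graft cannot explain them. Nine of forty would be a poor estimate of how many cells are connected, because slicing removes dendrites and illumination may not recruit every input. Those limitations hide connections, however, and I am making no claim about their frequency. More animals and another twelve weeks would mainly refine a number on which my conclusion does not depend.

I am confident in the claim as worded, and I would write it up now, giving the counts for each mouse.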